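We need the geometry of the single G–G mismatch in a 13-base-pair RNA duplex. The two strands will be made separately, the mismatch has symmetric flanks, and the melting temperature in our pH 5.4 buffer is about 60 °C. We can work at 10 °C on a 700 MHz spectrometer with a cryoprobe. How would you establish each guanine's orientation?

Melting is the usual concern with a mismatch, but you'll be fifty degrees below the transition. More relevant is that your site offers two nearly equivalent arrangements. Molecules that hop between such states can give smeared signals, whose weakness says little about distance.

Your guanines may swap between syn and anti, washing out the strong H1′–H8 NOE that identifies a syn base. Relying on NOESY alone could thus give you a false anti–anti structure.

Begin instead from a Hoogsteen pair interconverting between syn–anti and anti–syn. Weak NOEs fit this model, as do two upfield iminos: one is bonded to a carbonyl, and the other is exposed but preserved by the cold and low pH.

Then remake one strand with N1-methylguanosine at the mismatch. Unable to donate its imino, that residue should settle into the syn position. Record an aromatic carbon–proton correlation and look for its C8 about 4 ppm downfield of helical anti values. Carry the geometry back to the original duplex only if the syn imino disappears and the remaining iminos stay almost where they were.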